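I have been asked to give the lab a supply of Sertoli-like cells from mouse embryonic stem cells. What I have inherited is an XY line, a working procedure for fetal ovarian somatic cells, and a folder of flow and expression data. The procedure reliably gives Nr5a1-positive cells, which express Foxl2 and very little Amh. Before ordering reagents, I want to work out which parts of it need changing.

Evidently the medium is overriding the Y chromosome. My instinct is to drop BMP4 because of what it does in the embryonic ovary, but it is part of the gonadal induction medium, and functional Sertoli-like cells develop with it present. Removing it would be an untested change. Pushing FGF9 to 100 ng/mL would not do the job either. The signal I need to suppress is WNT.

Timing matters, because I still need the early WNT activation from CHIR99021 to induce Nr5a1. I will therefore wait until day 4 and then give 20 μM IWR1 with the usual 20 ng/mL BMP4 and 2 ng/mL FGF9. I will choose 10% KnockOut Serum Replacement, which is reportedly better than 15%. Nobody knows the lowest effective IWR1 dose, so any titration of mine must include 20 μM.

Day 6 is too soon to judge. Around day 8, I will look for Nr5a1-high, Sox9-high, PDGFRα-negative cells, which should be nearly absent without inhibitor. I will stain for AMH and PAX8 as well, since Sox9 alone can overcount.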